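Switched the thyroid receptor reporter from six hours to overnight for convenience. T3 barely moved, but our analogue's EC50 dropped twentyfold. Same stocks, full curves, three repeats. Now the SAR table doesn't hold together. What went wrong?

Probably nothing went wrong technically. A slow agonist can keep gaining apparent potency after a fast one has settled, so readout time can reorder a series. My best bet is that the analogue enters cells slowly and hadn't equilibrated at six hours. T3 uses transporters such as MCT8, which analogues may use poorly. Slow receptor binding could have a similar effect.

The next possibility is conversion to a more active compound, especially if yours has an ester or another cleavable group. Overnight signal saturation is less likely, because it should shift T3 too.

Run full curves for T3 and the analogue at 3, 6, 12 and 24 hours, staggering the additions so everything is read together in the same medium. Match the serum, since a change in protein binding could itself explain the shift. Check onset with an early target transcript at each compound's overnight EC80. Then measure parent and likely metabolite in cells and medium by LC-MS. Gradual accumulation of parent supports slow uptake, while an emerging metabolite should be tested directly. Without LC-MS, transfer medium from an overnight treatment onto fresh reporter cells for six hours. If it retains the overnight potency, suspect conversion.

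For the SAR table, don't mix incubation times or apply a correction factor, since each analogue may shift differently. Rerun the series at 6 and 24 hours, with T3 on every plate, adding a later time if potencies are still moving. Keep each time in a separate column, treating none as the true potency, and use a cell-free binding assay at equilibrium if you need to rank affinity itself.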